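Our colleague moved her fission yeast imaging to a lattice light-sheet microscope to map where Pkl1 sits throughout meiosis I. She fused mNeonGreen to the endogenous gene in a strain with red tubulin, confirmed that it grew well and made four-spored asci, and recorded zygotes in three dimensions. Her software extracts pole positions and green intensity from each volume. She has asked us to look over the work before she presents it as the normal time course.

Presented now, the time course could pass off a partial pkl1 mutant as normal. A fusion can support growth and sporulation yet fail in meiosis I, because faulty spindles often finish dividing. With Pkl1-3×GFP, expect clean rich-medium mitosis, but a longer meiotic metaphase with a shorter spindle, then anaphase protrusions in essentially every zygote. Her fusion may differ, and better optics cannot settle that without a control.

She should film tagged and untagged strains under identical illumination in rich-medium mitosis, mating-medium mitosis and meiosis I, which separates medium from division type. Volumes taken every minute for three to four hours will let her follow spindles through breakdown. She must score protrusions in the tubulin channel, since pole positions miss them. Next she should compare duration, length, velocity and defect frequency separately for assembly, metaphase and anaphase.

Only phases that match the untagged strain should supply intensities, expressed as background-subtracted green signal over tubulin signal. Even these may differ from native levels, and localization in affected phases needs confirming with another tag.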